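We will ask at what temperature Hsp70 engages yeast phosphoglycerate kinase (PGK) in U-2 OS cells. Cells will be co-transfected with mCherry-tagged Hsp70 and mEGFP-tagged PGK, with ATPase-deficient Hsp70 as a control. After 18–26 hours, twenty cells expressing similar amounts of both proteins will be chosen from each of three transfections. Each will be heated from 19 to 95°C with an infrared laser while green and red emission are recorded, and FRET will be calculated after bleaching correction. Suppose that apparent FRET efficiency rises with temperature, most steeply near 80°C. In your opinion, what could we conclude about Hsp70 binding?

I first ask what live-cell FRET was built for: living cells near physiological temperature, where both tags stay folded and their relative brightness is predictable. Only then does more red relative to green imply that two proteins have come closer. Do I still have those properties at 80°C?

The tags are my first concern. A fluorescent protein needs an intact barrel to emit, and EGFP-type proteins unfold at roughly 75–85°C, depending on heating rate. That is just where this signal climbs fastest. If green fades faster than red, which includes some directly excited mCherry, apparent FRET rises without any binding. Merely halving green at constant red would move a red fraction of 0.20 to 0.33, and unfolding can remove far more than half. A bleaching correction does not account for this.

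I also need a working chaperone in a working cell. Yeast PGK unfolds at roughly 50–55°C, or lower for destabilized variants, and human Hsp70 begins losing its own structure in a similar range. By 80°C, membranes will have failed and much of the cytoplasm will have coagulated. Any real energy transfer could come from tags packed into aggregates. Rapid laser heating might delay these events, but I would not expect it to preserve chaperone cycling for another 30 degrees. The ATPase-deficient control will probably show much the same rise.

So I could not conclude that Hsp70 engages PGK near 80°C. My likeliest reading is thermal loss of mEGFP fluorescence, with some aggregation, in dead cells. I would restrict the binding analysis to about 19–45°C, use a destabilized PGK that unfolds within that range, and heat donor-only, acceptor-only and unfused-tag controls identically. A corrected rise that tracks PGK unfolding and exceeds the ATPase-deficient control would then support chaperone engagement.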